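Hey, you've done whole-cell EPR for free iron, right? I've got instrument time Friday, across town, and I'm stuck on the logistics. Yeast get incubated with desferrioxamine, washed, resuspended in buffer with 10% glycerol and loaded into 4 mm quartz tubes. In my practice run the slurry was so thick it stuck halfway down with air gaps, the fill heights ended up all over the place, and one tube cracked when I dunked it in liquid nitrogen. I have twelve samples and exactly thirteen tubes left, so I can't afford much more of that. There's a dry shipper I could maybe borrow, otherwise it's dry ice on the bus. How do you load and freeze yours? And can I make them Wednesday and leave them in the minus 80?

I haven't run samples myself, but yes, Wednesday is fine. The ferric desferrioxamine signal keeps well at minus 80 provided the samples never thaw.

- Thin the slurry with your glycerol buffer until it just pipettes smoothly, using the same final volume throughout. Save an aliquot for OD or cell counts so you can normalize.
- Load from the bottom with a long Pasteur pipette or PTFE tubing on a syringe, withdrawing as you dispense. Flick out any bubbles.
- Use a fixed volume, usually 200 to 300 µL, and ask the facility what height spans the cavity's active region. Above that, height differences matter little.
- Freeze promptly, before the yeast settle. With eye protection on, touch just the tip of the uncapped tube to the nitrogen, then lower it over 30 to 60 seconds. This lets the ice expand upward, whereas dunking traps liquid under a plug and cracks the quartz.
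- Keep liquid nitrogen out of the tubes and cap loosely, since trapped liquid can burst them on warming.

Dry ice is cold enough. Bury the tubes in a rigid holder inside a vented foam box, and check that the bus allows it. Otherwise, borrow the shipper and charge it Thursday.

Rehearse with spare yeast in tube thirteen, then reuse it for your iron standard.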